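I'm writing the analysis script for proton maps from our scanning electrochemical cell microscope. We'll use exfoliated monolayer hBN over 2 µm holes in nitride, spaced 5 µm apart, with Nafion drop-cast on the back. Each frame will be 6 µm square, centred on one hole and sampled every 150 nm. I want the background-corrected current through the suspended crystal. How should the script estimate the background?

The obvious source is the border of each frame, but that border lies under the same permeable sheet as several nearby openings. A support only isolates the parts of a sheet that have no passage underneath to an outlet.

Casting the polymer creates wrinkles, which can provide such passages. If your script averages everything outside the central circle, it may count signal as background and subtract too much, with the weakest suspended areas suffering most in proportion. Automatically clipping bright pixels would instead hide real transport.

Protons can cross supported hBN and travel along a wrinkle to a polymer-backed hole, probably because the cavity holds water. Examples are few, so have the script check for this without assuming it. Give it atomic force height and adhesion maps taken after casting. Make them about 13 µm across, since the adjacent holes lie outside your frame and could feed lines within it.

Mask the rims and every ridge, widening the mask to at least the meniscus width, and estimate background from the remaining flat supported pixels. Expect around 10 fA. Put supported wrinkles in their own histogram of log current, and flag supported activity as possible leakage when no ridge links it to a hole.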